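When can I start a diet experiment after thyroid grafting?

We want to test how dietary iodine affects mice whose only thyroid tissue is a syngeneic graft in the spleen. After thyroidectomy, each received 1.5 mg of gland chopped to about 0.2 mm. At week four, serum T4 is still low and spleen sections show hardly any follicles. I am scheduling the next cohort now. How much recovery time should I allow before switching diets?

Low T4 and nearly empty sections can arise when thyroid is chopped too small to persist, so extra waiting may achieve nothing. Fine chopping shortens oxygen diffusion paths, but splenic grafts regain circulation in about two days. Injury to follicles and capillaries at the cut faces is probably the greater threat.

Change the preparation before setting your calendar. Move the spleen beneath the skin, vessels intact, a week ahead. Keep the 1.5 mg dose, but cut it into 0.7 mm pieces and suspend them in 75–100 µL of 0.75% hyaluronic acid. Use a 20G needle, whose roughly 0.6 mm bore will pass them because they deform. If pilot mice bleed, switch to 0.5 mm and 23G.

Expect normal T3 and T4 at around four weeks, and start the diets once you have measured that. In a separate subset, a hormone drop after splenectomy will confirm the source. Outcomes differ among labs, so verify engraftment in a few mice first. Otherwise your iodine experiment could mostly measure graft failure.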